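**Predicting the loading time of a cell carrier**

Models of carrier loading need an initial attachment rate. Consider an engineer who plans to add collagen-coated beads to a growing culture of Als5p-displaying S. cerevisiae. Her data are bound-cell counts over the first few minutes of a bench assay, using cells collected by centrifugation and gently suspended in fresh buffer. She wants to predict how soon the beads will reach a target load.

The prediction requires a rate from cells in the right mechanical state. Because force activates Als5p, pelleting and resuspending once can lift early binding by around two-thirds, making predicted loading too fast initially. This magnitude is too thinly established to serve as a correction factor.

The engineer should grow cells in buffered medium, transfer them slowly into the assay without spinning, and refit the rate from counts taken within ten minutes at a fixed shaking speed. Any buffer exchange must first be rehearsed with the culture's own medium and reproduce the binding of never-centrifuged cells.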